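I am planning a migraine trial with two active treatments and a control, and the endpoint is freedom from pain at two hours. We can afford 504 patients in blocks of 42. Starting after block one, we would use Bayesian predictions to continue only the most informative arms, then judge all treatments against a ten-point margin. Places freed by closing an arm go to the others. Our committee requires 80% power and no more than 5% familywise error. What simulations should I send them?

Send them a table of familywise error against first-stage size, because one block may be much too early. Reassigning places sounds harmless, but the rule can close an arm that looks good by chance and still select it later. That probably explains why such dropping raises error, though the mechanism is unconfirmed.

Begin by showing that a single analysis of 504 patients meets both targets with type I error to spare. Then program the dropping. From Beta(1 + responders, 1 + nonresponders) posteriors, find the probability of the likeliest set of winners, and continue whichever arms raise it most on average over the next block's predicted outcomes.

Under the null, always enrolling 504, try first looks at 42, 84, 126 and onward until error meets 5%. Check power there, recording gains and decisions throughout both scenarios.

Only afterwards, replay those records with stopping whenever the gain is at most a cutoff. Adopt the largest cutoff that satisfies both requirements, and validate with 5,000 new runs per scenario. Also simulate keeping all arms, which sometimes needs fewer patients.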